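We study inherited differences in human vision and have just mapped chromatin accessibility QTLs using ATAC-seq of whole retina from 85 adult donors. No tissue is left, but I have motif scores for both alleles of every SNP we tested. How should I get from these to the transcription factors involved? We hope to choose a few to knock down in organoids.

Run your enrichment test separately inside each retinal cell type's accessible regions, drawing both the caQTLs and the non-associated control SNPs from those regions. You need no more tissue, because a published single-cell ATAC atlas of adult retina can define the sets.

Consider a factor that works only in Müller glia. Across the whole retina, most caQTLs have nothing to do with it and many matches to its motif do nothing, so a pooled test can miss it. Glial regions concentrate the signal, and glial controls cancel out the motif's ordinary abundance there.

For each motif and set, tabulate caQTL versus control against altered versus unaltered. An allelic score difference exceeding 2 is a starting definition, but vary it to suit your scale. Apply Fisher's exact test and correct over all the tables. Avoid steep minimum counts, as a useful hit may rest on a few dozen caQTLs.

This approach has had little benchmarking, so compare it with a pooled run, which also catches retina-wide factors. Choose knockdown targets that are expressed in the implicated cells.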